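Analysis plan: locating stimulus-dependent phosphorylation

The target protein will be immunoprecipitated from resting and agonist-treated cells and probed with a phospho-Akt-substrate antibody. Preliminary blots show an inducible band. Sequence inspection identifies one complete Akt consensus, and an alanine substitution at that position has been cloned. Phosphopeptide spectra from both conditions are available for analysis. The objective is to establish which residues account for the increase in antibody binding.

A quick reading would dismiss the consensus residue as unphosphorylated if its mutant kept the band. However, the antibody can also recognize PKA-type sites without an arginine at −5, so other residues may sustain the signal.

We will therefore list all agonist-responsive sites from the spectra, record coverage gaps, and retain every site with nearby upstream basic residues as a candidate. If several qualify, our prediction is that single substitutions will leave a band and that removing it will require a combination. Motif fit will not be used to estimate contributions.

Wild type, single mutants and combined mutants will be tested with and without agonist. With R defined as phospho-signal divided by total recovered protein, we will report:

Retained fraction = (mutant stimulated R − mutant basal R) / (wild-type stimulated R − wild-type basal R).

Substitutions will be accumulated until induction reaches background, and the final mutant will be checked for function. This implicates the set only. Individual assignments will require restoring sites singly and confirming them on endogenous protein with mutant-validated, site-specific antibodies.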